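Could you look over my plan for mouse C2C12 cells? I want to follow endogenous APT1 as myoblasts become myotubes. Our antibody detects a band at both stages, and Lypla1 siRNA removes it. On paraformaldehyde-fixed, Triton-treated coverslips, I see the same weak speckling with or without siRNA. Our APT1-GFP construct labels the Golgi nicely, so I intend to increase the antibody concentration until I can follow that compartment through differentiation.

Speckling that survives knockdown is probably background, and more antibody will amplify it. The real epitope may be hidden, so try unfolding the fixed protein.

1. Fix in 3% paraformaldehyde (20 minutes, 37°C) and quench in 50 mM ammonium chloride (10 minutes), washing three times after each.
2. Omit Triton. Give the coverslips 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0, followed by 5 minutes submerged at 95°C. This is the essential change.
3. Cool, rinse at least three times in PBS, and block overnight with 0.5% BSA.
4. Apply each antibody for 30 minutes, followed by three washes, including TOM20 and GM130 co-stains.

Look first at mitochondria, where retrieval reveals APT1 in human cells. Your Golgi pattern probably reflects the GFP tag.

Experience elsewhere is mixed, and mouse muscle cells may behave differently. Run Triton alongside, include siRNA under both treatments, and trust only staining that knockdown removes. Myotubes detach easily, so inspect attachment and both markers before committing to the time course.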